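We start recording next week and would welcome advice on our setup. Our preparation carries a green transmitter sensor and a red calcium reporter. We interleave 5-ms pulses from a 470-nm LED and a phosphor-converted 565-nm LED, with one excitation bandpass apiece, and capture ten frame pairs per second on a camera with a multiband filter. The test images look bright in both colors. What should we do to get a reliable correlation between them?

Install a 450-nm longpass in the 565-nm excitation path first. That LED has a side peak near 425 nm, which can get past a bandpass and light up your transmitter sensor. Your camera would count this green glow as calcium, shrinking red ΔF/F and potentially exaggerating the correlation.

How much gets through is uncertain, so compare 565-nm images of a green-only preparation before and after installation. A decrease exceeding the longpass's usual transmission loss confirms a leak, and any affected data should be retaken. Only then should you interpret the red channel or use it for unmixing.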